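Spraying sterile, jasmonate-deficient plants is meant to reveal which compounds can replace the missing hormone. Yet even the known active form can fail to restore seed set, possibly because it cannot reach anthers within closed buds. Any response to an applied substance reflects its delivery as well as its target.

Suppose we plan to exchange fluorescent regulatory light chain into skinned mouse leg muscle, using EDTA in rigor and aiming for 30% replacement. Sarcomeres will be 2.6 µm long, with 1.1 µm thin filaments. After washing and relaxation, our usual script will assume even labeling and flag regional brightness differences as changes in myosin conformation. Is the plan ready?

Here too, an added substance must reach partly enclosed sites, which may receive less of it.

| Plant | Muscle |
|---|---|
| Sprayed hormone | Incoming light chain |
| Closed bud | Crowded overlap lattice |
| Anthers | Myosin heads within overlap |
| Few seeds, read as inactivity | Dimness, read as altered conformation |

The analogy cannot tell us whether strained, actin-bound heads compensate by shedding their light chains more readily. In rabbit psoas, access appears to win: the P-zone, nearest the filament center, can label most strongly. That pattern isn't found consistently across labs and needs testing in mouse.

Revise the analysis first. Overlap starts at 1.3 − 1.1 = 0.2 µm from the M-line, so look for extra label inside that boundary. Because blur alone dims the tips, compare uniform and zonal density models after convolving both with the measured point spread function. Replace the brightness criterion with probe orientation, calculated from polarized images normalized to total intensity, and confirm that it agrees under both models.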